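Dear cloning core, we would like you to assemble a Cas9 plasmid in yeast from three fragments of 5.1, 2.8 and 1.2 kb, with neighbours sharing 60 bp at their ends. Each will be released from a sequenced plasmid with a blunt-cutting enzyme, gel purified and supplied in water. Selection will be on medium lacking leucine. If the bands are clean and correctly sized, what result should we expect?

Thanks for the details. You are judging a long fragment by size, which lumps together molecules of nearly equal length. That matters when overlaps are added by PCR, because a long product can apparently lack its ends while looking normal, leaving colonies without Cas9. For such products we re-amplify with short terminal primers and switch polymerase if that fails.

That problem requires ends made by amplification. Yours will be cut from sequenced DNA with the overlaps already in place, so expect an ordinary assembly, with correct clones and some background. Please send enough for about 50 fmol of each fragment per transformation, and we will transform and screen as usual.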